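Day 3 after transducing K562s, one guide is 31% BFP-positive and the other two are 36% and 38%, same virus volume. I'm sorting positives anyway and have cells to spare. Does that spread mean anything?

No, 31% against 36% and 38% is ordinary variation between virus preps. Small differences in plasmid quality or packaging transfection easily produce that much, so go ahead and sort.

Those percentages correspond to MOIs of roughly 0.37 to 0.48, which means about 80% of the positive cells carry a single integration in all three cases. The sorted populations will be comparable, and there's no need to retitrate.

Use the same BFP gate for all three, set against untransduced cells, and collect similar numbers. Around 200,000 to 500,000 each is plenty for a single-guide pool. Freeze a vial of each once they've recovered.

Since you have spare cells, you could keep a little of each unsorted culture and recheck BFP around days 7 and 10. A steady fall relative to a control guide would reveal a growth cost, which is useful to know when choosing your harvest day.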